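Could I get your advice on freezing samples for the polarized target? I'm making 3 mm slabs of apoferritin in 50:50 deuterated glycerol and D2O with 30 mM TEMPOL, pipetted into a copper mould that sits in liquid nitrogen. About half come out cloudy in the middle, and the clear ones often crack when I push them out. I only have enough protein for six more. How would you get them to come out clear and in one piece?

The cloudiness is most likely ice, because the centre cools slowest and 50% glycerol is marginal at 3 mm. The cracks come from thermal stress and pushing.

1. Raise the glycerol to 60 to 65% by volume, allowing for the changed contrast, and mix and degas thoroughly.
2. Chill the copper fully, but keep liquid nitrogen out of the well, since boiling insulates the sample.
3. Use a split mould or a thin PTFE liner so that the slab lifts out, and handle it with precooled tools in cold vapour.
4. Practise on protein-free mixture until several in a row succeed, then try one with protein.

If the composition is fixed, freeze two 1.5 mm slabs and stack them. If cracking persists, freeze directly in the target holder.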